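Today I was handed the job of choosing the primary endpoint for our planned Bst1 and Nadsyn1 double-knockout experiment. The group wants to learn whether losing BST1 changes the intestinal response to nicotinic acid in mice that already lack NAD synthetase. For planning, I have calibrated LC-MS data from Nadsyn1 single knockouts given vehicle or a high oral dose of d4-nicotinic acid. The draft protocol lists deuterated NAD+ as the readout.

If I simply approve the draft, we could see almost no label in either strain and wrongly conclude that BST1 is irrelevant. The very reaction we are testing discards the label. BST1 converts d4-nicotinic acid riboside and ordinary nicotinamide into free d4-nicotinic acid and unlabeled nicotinamide riboside, which reaches NAD+ despite the block.

My endpoint must therefore be Δtotal = mean total NAD+ after dosing − mean total NAD+ after vehicle. Both strains need their own vehicle group.

I will correct the existing files for natural abundance, add M+0 through M+4 in nmol per gram, and estimate Δtotal and ΔM+0 with confidence intervals. If both are positive and similar, I will look for increased labeled nicotinic acid riboside and unlabeled nicotinamide riboside. Those would support exchange, whereas their absence would leave me unable to exclude reduced consumption.

I will then size the experiment around the difference in Δtotal between strains. Purified BST1 performs this chemistry, but its responsibility in vivo is unsettled. Losing the rise in double knockouts is the evidence we need.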